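Blocking N-type calcium channels can raise the calcium signal in a neuron's dendrite. These channels switch on potassium channels that help end the voltage spike, so blocking them prolongs it and admits calcium by other routes. Physiologists untangle this by blocking the potassium channels first. In general, a before-and-after difference includes everything that an intervention disturbs.

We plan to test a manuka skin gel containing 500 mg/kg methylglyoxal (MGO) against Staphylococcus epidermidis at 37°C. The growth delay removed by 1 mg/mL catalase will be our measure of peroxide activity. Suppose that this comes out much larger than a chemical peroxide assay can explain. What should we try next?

Match the parts before repeating either assay.

| Part | Dendrite | Gel |
|---|---|---|
| Intervention | Channel blocker | Catalase |
| Intended target | N-type calcium entry | Peroxide |
| Also affected | Potassium channels | Possibly MGO inhibition |
| Error | Share hidden or reversed | Share inflated |

The errors differ because potassium channels oppose calcium entry, whereas MGO and peroxide both restrain growth. The remedy differs too, since we can test the second contributor in isolation.

In honey assays, catalase can partly relieve inhibition by MGO alone, for unknown reasons. Suspect the same in the gel, and check it:

- Prepare the gel base with artificial honey and matched MGO, and dilute it like the product, with and without catalase.
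- Record growth for 24 hours, because low manuka doses mainly extend the lag phase.
- Measure delays against broth given the same catalase treatment.

If the product's rescue does not exceed the imitation's beyond replicate error, you have not shown a peroxide contribution.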